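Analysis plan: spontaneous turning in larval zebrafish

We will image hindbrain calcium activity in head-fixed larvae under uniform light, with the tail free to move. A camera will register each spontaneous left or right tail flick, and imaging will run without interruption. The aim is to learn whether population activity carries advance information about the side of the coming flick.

Base any claim of advance information on windows placed by the clock, with no regard to when flicks occur.

Counting backward from flicks selects moments by what happens afterward. In a symmetric, drift-free random walk that acts only if it is at one end when a rare, independent gate opens, such selection yields climbing accuracy although the next choice is unpredictable. The share of this effect in neural data is unknown, and a larva may have a slow bias that really does forecast its turns. We will therefore proceed as follows.

1. End a window every second throughout the recording. Compute fluorescence baselines and smoothing from past frames only.
2. Label each window with the side of the next flick. Do not retain, discard or group windows according to the wait for that flick. This rule matters most, since breaking it restores the original selection.
3. Fit a classifier on continuous blocks and test on held-out blocks, keeping windows that share a flick together.
4. Compare pooled accuracy with a no-signal baseline that guesses the more frequent training side, estimating uncertainty across larvae. Show the flick-aligned curve alongside.
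5. As a first control, simulate activity with dynamics fitted to the recordings, trigger flicks through an independent gate, and align it identically. Shuffled labels cannot do this job, because shuffling also removes the separation caused by alignment. A matching simulation will not rule out prediction, since the fit could capture predictive dynamics.
6. Before interpreting an earlier rise in one cell group, cluster activity into states and compare how quickly each group forgets its state, using transitions sampled faster than that forgetting.

We will claim prediction if step 4 beats the baseline. If only aligned decoding succeeds, we will report classification of flicks without dating the decision.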